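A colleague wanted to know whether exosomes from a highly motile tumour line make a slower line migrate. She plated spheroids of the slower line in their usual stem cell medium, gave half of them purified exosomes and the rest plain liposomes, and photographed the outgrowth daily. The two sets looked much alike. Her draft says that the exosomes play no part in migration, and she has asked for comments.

That conclusion is premature. The recipients make their own exosomes and sit in strong growth factors, so their response may already be at its ceiling. Repeat the experiment with their secretion turned down. Find a GW4869 dose that lowers vesicle release per cell while preserving viability throughout the assay. Then compare donor exosomes with liposomes both with and without the inhibitor, matching DMSO. The comparison under inhibition matters most. If exosomes raise migration only there, they can support movement when the cells' own supply is reduced, though this does not show that they accelerate untreated cells.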